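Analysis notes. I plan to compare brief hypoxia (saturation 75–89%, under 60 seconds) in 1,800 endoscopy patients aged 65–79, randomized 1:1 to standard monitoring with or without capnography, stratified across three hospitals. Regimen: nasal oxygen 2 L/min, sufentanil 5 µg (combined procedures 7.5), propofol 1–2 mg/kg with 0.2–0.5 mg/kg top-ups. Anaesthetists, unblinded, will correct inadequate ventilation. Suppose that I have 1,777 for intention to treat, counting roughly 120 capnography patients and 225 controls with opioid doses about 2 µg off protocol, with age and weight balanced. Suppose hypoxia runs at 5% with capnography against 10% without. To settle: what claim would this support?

The obvious reading is that capnography halves brief hypoxia. With about 890 patients per arm, there would be roughly 44 events against 89, giving a risk ratio of 0.5 (rough 95% interval 0.35–0.7).

Could the uneven opioid dosing produce that? Sufentanil depresses breathing, and about 25% of controls were off protocol against 14% of capnography patients. Suppose every deviation was an extra 2 µg. The 105 additional controls so dosed would have to supply about 45 additional events, meaning that this small increment raised absolute risk by over 40 percentage points. That is implausible beside the respiratory effect of the propofol everyone receives. It would also predict about 50 events among the 120 off-protocol capnography patients, more than that whole arm had. Even a doubling of risk would explain only about one of the five points, and underdosing would push the other way. These patients stay in the intention-to-treat analysis, with deviations reported by arm.

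The obvious reading holds. In patients aged 65–79 having endoscopy under propofol and sufentanil with nasal oxygen, adding capnography and acting on it reduces brief hypoxia from about 10% to 5%, or one patient spared for roughly every 20 monitored. The anaesthetists' response to the trace is part of the intervention, and the claim covers desaturation to 75–89% lasting under a minute.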